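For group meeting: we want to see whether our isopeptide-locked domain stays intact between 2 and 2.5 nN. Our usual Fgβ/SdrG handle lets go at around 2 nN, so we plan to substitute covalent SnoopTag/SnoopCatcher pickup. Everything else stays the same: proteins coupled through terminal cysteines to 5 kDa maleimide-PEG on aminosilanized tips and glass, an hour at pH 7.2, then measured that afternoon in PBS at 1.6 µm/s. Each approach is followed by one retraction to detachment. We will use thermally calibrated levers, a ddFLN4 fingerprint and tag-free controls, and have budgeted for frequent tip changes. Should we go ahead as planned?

We can only say that the domain survives a force if the entire tether carries that force. Replacing SdrG removes the link that currently fails first, so we should ask what fails next, and whether it lasts another half nanonewton.

The Snoop pair itself is a reasonable choice. Once its isopeptide has formed, any unfolding around it should still leave a continuous covalent path. Slow reaction during brief contacts and tips blocked by spent partners will cost us throughput, but we have allowed for tip changes. Identifying real events also seems manageable, since ddFLN4 unfolds far below the target range and the tag-free controls expose nonspecific sticking. Calibration error of around ten percent blurs the window without changing the feasibility.

The attachments are the real concern. Each side loads a thiol-maleimide adduct, PEG and an aminosilane anchor in series with our domain. Covalent bonds have force-dependent lifetimes, and both siloxane anchoring in water and the thiosuccinimide linkage can fail around the forces we want to exceed. Opening the succinimide ring by hydrolysis strengthens that adduct, but an hour at pH 7.2 and same-day use will leave most rings closed, and our single pull offers little time for force to open them. Fast retraction helps, although rupture force rises only logarithmically with loading rate. Our SdrG traces show that some tethers reach about 2 nN and say little about anything higher.

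We could therefore get perfect fingerprints followed by detachment near the old ceiling, leaving few traces that test the domain. Worse, if breaking its isopeptide is promptly followed by detachment, we might struggle to distinguish that from anchor failure.

We think this is more likely than not to undermine the full campaign, so we shouldn't launch it as written. We'll hydrolyze the coupled maleimides under mildly alkaline conditions, then pull a fingerprinted Snoop construct lacking our domain, proceeding only if a useful fraction of those tethers passes 2.5 nN.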